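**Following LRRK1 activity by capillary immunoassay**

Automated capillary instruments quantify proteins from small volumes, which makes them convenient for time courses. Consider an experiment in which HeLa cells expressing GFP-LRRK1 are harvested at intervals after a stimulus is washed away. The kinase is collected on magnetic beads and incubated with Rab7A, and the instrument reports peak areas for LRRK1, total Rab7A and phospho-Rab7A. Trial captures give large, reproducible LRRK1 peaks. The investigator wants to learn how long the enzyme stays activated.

A precise detector cannot restore activity lost during extraction. Conventional lysis in 1% Triton X-100 delivers a normal quantity of LRRK1 with low activity, so a fading response may sink into background early while the LRRK1 peak looks reassuring. Either 0.3% CHAPS or 1% digitonin leaves the enzyme behaving more like recombinant protein, and CHAPS is the economical choice.

The extraction buffer contains 50 mM HEPES pH 7.4, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate, 5 mM sodium pyrophosphate and 0.3% (w/v) CHAPS. It is supplemented at the last moment with 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.

After overnight serum starvation, cells receive 160 nM PMA for 30 minutes before washout. At each interval, a 10 cm dish is lysed on ice in about 0.5 mL for 10–20 minutes. Debris is pelleted at 11,000–21,000 × g for 10 minutes at 4 °C, and 1 mg of lysate is mixed with 10 µL of nanobody beads for two hours in the cold.

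Four Triton-free washes follow: two in HEPES buffer with 500 mM NaCl, one with 150 mM NaCl, and one in kinase buffer. The beads then spend 30 minutes at 30 °C with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate. Specific activity is (phospho-Ser72 Rab7A area / total Rab7A area) / LRRK1 area. Kinase-inactive LRRK1 supplies the blank, and initial activation should be around sevenfold.

The detergent effect has received little testing, and its mechanism is unknown. Its local size should be established with parallel Triton and CHAPS extracts and a recombinant standard.

A companion time course of cellular phospho-Rab7A can use Triton, which extracts approximately twice as much Rab7A as either milder detergent. Raw peak areas from different detergents are consequently not comparable.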